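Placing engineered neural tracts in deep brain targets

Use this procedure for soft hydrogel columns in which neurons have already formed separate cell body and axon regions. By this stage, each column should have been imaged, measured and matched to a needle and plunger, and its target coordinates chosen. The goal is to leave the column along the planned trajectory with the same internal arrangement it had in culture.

1. Heat-seal close-fitting tubing, trim the seal to 0.5 mm, and slit it lengthwise three times so it vents and tears.
2. Slip this sheath, sterilised, over the loaded needle. Uncovered, even a 420 µm bore can admit brain during descent, compacting the graft.
3. At depth, immobilise the needle and pull the sheath up to split the seal.
4. Retract both over a stationary plunger, so the graft is laid down without being pushed.
5. Image a few grafts fixed immediately after placement, because the supporting evidence is slight.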